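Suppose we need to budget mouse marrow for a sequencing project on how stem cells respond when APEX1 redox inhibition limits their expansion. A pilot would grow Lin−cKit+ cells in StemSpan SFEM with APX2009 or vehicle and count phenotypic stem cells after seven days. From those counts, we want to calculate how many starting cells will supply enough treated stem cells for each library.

Let N be the starting cell number and y the stem cells recovered per starting cell with vehicle. Treatment multiplies recovery by R = inhibitor count / vehicle count, giving N × y × R cells. A library requiring T cells therefore needs N = T / (y × R), before sorting losses.

Both y and R belong to a particular medium. In SFEM, APX2009 causes no detectable defect even at raised doses, so R is near 1. That pilot would suggest that no extra marrow is needed, and would supply cells lacking the expansion defect we want to study. In polyvinyl alcohol (PVA) medium, 2 µM APX2009 gives an R of roughly one half, so N is about 2T/y.

It follows that both pilot and project belong in PVA. Split each donor between vehicle and drug, maintain the drug at every feed, and calculate y and R from absolute day 7 Lin−Sca-1+cKit+CD150+CD48− counts, since frequencies cannot give yields. Budget about twice as many starting cells for each treated PVA culture as for its control, then add the sorting allowance.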